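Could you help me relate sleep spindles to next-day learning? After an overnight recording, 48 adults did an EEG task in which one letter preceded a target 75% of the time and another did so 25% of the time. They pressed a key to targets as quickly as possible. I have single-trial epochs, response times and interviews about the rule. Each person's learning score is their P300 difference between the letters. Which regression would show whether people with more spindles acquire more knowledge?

Check the score before choosing the regression. Someone who knows the rule but seldom prepares may score near zero, so a spindle association could reflect how often people use the letters.

Take correct target trials, separating early from late blocks and people who reported the rule from those who did not. Within each person, pair every 25% trial with an unused 75% trial of similar response time, repeating at tolerances of 5, 10 and 15 ms. Average the high-minus-low amplitude differences, and check that pairs are balanced in speed and come from most participants. Next, using only the 75% letter, compute amplitude in the fastest third minus the slowest third. Compare both effects with your original difference, bootstrapping whole participants for intervals.

If the matched effect disappears while the speed effect resembles the original, label your score as cue use, and regress interview or forced-choice knowledge on spindle density instead. If it survives every tolerance, it reflects something beyond speed, although scarce pairs may make individual scores too noisy for regression. Published findings conflict, so let these checks decide.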